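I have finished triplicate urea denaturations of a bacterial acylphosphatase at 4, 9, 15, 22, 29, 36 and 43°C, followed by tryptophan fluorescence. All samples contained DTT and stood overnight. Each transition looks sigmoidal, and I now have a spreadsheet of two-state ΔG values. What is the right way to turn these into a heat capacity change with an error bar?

Decide which temperatures belong in the fit before pooling them. Apparent ΔG can flatten at the cold end, and because ΔCp measures curvature, including that stretch makes the answer too small. Sigmoidal transitions do not rule this out.

Start with 22–43°C and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], with temperatures in kelvin, Ts marking the stability maximum and ΔHs the enthalpy there. Extrapolate to 15, 9 and 4°C with prediction intervals. If the measurements lie consistently high, beyond those intervals and your replicate scatter, omit that range and say so. Retain any that follow the curve, since they sharpen ΔCp considerably.

Next, tabulate ΔCp with lower limits of 4, 9, 15 and 22°C. A rise followed by a steady value supports a plateau. Bootstrap the triplicates within each retained temperature for the error bar, and present the table and residuals alongside it.

The established example is wild-type E. coli RNase H below 15°C, where neither reductant nor overnight equilibration prevents it. Your enzyme may deviate differently or not at all.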